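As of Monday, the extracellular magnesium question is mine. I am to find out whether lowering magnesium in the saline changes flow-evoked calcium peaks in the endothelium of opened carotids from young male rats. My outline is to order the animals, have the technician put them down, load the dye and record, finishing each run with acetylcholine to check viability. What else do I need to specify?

I need to specify how the rats die. The pentobarbital product Pentoject leaves rat carotid endothelium with hardly any calcium response to flow, so I would have almost no peaks to compare. My closing acetylcholine check would still pass and give me no warning. CO₂ leaves the flow response normal, and Euthatal at 200 mg/kg intraperitoneally preserves it too, which gives me a fallback. I will tell the technician that Pentoject must not be used, and request approved CO₂ overdose for every rat in the magnesium series.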